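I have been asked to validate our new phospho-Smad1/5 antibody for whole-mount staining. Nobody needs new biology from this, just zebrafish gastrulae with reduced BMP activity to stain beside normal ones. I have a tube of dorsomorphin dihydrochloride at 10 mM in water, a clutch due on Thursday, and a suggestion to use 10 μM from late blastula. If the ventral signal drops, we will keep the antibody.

What would I conclude if the signal stayed bright? I would blame the antibody, although the treatment might have failed. Simply adding drug to the eggs invites that mistake, because this salt and dose reportedly dorsalize far less when chorions remain. So I need them off before dosing, even though peeling after fixation would be easier.

I will start both groups in 0.5 mg/mL pronase around 3 hours and watch for the first chorions to crumple as I swirl. After three E3 washes, the embryos must stay under liquid, on thin 1% agarose, and travel only by fire-polished pipette. I should prepare spares. At sphere, thirty go into 5 mL of E3 plus 5 μL of stock, and thirty get water instead. They will develop at 28°C in the dark until fixation.

Dorsalization should be moderate, so I shouldn't demand blank staining. I also want independent evidence that the drug worked, so I will raise siblings and look for elongation at early somite stages. Since the chorion warning comes from a single unquantified observation, I will raise intact treated and untreated siblings too.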